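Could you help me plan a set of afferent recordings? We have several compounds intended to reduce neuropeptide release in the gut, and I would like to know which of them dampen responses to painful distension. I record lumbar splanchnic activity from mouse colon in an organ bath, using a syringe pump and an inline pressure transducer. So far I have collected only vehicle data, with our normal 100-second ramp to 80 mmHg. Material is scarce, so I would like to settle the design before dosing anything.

The most useful change is to make the test distension much longer and take it higher. Your normal ramp is noxious, yet it probably ends before much substance P is released, so good inhibitors can give the same response as vehicle. With a prolonged ramp, about a third of the response becomes sensitive to blocking this pathway.

1. Include atropine and nifedipine, each at 10 µM. They suppress contractions while sparing the peptide-dependent firing.
2. Set the pump to 1 mL/h and time pilot fills to 120 mmHg. Aim for about 10 minutes, adjust for your tissue's compliance if needed, and then keep the rate constant.
3. In each experimental colon, obtain two consistent reference responses from 0 to 40 mmHg. Stay this low to limit release before treatment.
4. Pretreat each preparation with one compound, vehicle or the NK1 antagonist aprepitant at 10 µM.
5. With treatment still present, deliver one ramp from 0 to 120 mmHg at the same rate.
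6. Plot 100 × (firing − resting firing) / (peak increase on the second reference ramp) against pressure. Compare curves and areas across groups, and confirm that compliance has not shifted.

Since material is scarce, establish that aprepitant lowers firing before you use your compounds. This method has only a small evidence base, and without that control a negative result is uninterpretable. It also uses pressures above the physiological range, and its relevance to peptides other than substance P is untested.

Follow up any hit with separate brief ramps. Activity there too suggests an effect on excitability or transduction. For further support, apply a TRPA1 agonist before a brief ramp, which should raise peak firing by about a quarter through NK1 signalling. A release inhibitor should prevent that rise. Finally, measure bath substance P with 10 µM each of thiorphan and captopril to distinguish reduced release from receptor blockade.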